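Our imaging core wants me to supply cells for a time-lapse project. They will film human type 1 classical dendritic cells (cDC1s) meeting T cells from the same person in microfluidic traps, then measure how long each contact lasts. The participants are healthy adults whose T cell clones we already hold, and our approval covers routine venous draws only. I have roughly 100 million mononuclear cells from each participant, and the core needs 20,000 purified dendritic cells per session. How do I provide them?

Matching the T cells ties me to non-mobilized blood, which means about 15,000 progenitors per person. The familiar plan of bulking them up in cytokines and moving them to OP9/OP9-hDLL1 could waste the lot, because progenitors from this source may not multiply without feeders and do badly on purely OP9 layers.

What matters most is putting them straight onto three parts human bone marrow mesenchymal stromal cells (MSCs) to one part OP9-hDLL1. The MSCs probably sustain proliferation, and DLL1 drives differentiation through Notch. That should multiply my input about a hundred times, an order of magnitude beyond the all-OP9 mixture, and enrich for cDC1-like cells.

On day −1, I detach both feeders in 0.05% trypsin, giving the MSCs 16 Gy and the OP9-hDLL1 30 Gy. I seed 2,250 and 750 of them, respectively, per well of a round-bottom 96-well plate. The medium is IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

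On day 0, I rinse away whatever has not attached and deposit 1,000 sorted CD3−CD19−CD34+c-KIT+ cells in each well. I add 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Half of this complete medium gets exchanged every six or seven days.

Between days 14 and 21, I sort XCR1+CLEC9A+ cells for the traps. The camera cannot tell me whether a contact involved a cDC2-like cell, and CD141 selection would admit monocytic cells.

This recipe rests on little evidence, and results elsewhere vary, with serum-free OP9 also able to work. Before booking the microscope, I will split one sample between MSCs and parental OP9 to check the benefit and fix the harvest day. Dividing 20,000 by (gated cells per progenitor × sort recovery) then gives my input, at one well per thousand progenitors.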